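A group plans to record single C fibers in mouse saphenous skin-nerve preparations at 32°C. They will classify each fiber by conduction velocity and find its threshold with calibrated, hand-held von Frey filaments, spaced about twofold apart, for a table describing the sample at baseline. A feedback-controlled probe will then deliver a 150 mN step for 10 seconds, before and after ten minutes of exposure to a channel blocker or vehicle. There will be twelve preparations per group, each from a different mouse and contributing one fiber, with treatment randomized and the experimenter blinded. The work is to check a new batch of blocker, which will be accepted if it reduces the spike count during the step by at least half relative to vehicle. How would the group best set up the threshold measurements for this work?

The thresholds have a modest job in this study. They describe the fibers sampled, while acceptance of the blocker rests on spike counts evoked by a separate, feedback-controlled stimulus. Any weakness of the filaments therefore matters only if it makes the table misleading or carries over into those counts.

Twofold spacing places each threshold within an interval, so a fiber that first responds at 8 mN may have a true threshold anywhere above about 4 mN. Hand application adds variation in angle and speed, and filament diameter changes along with force. These limits would be serious in a study of small threshold shifts. However, C fiber thresholds span a range much wider than one filament step, and a median with an interquartile range will adequately show what sort of sample was obtained. Classification depends on conduction velocity and is unaffected.

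Could the testing itself alter the later response? Repeated pressure can fatigue or sensitize a C fiber, but brief applications near threshold are generally mild compared with a ten-second step at 150 mN. They also precede the first step, so each fiber's baseline count is taken after that handling. Any lingering drift should occur in the vehicle group too, and randomization and blinding prevent one group from being probed systematically harder.

A chance imbalance in sensitivity is possible with twelve fibers per group. Its influence is limited by measuring every fiber before and after treatment, and the filaments are fine enough to reveal a gross mismatch. Since each fiber comes from a different mouse, no unusual animal can contribute more than one observation. Measuring thresholds with controlled force ramps would give finer numbers, but would add stimulation and time to recordings that can be lost, without improving the acceptance test.

There is good reason to be confident that the proposed measurement is sufficient. The group should use the calibrated, hand-held filaments at the planned spacing and proceed with the batch test as designed.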